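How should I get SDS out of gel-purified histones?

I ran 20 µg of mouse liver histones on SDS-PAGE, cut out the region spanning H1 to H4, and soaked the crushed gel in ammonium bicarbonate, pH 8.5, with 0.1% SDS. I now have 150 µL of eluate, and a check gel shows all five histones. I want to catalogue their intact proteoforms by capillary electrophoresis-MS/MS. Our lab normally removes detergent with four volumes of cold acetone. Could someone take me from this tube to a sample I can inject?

Best answer: Precipitate with about 25% trichloroacetic acid (TCA), and save the acetone for washing the pellet.

Added directly to a basic SDS eluate, acetone favors small H4 and can leave H1 undetectable. It can also produce satellites spaced by +98 Da, which split your signal and could enter your catalogue as false proteoforms. The likely cause is that base condenses acetone into products that react with protein. Neither ice nor a shorter incubation reliably prevents this. TCA retains H1 and leaves a redissolvable, acidic pellet, on which brief acetone washes should be less risky.

1. Add 50 µL of 100% (w/v) TCA dropwise to your 150 µL and invert to mix.
2. Leave the tube on ice for 30 minutes.
3. Spin at 10,000 × g for 10 minutes at 4 °C and carefully remove the liquid.
4. Wash twice with 500 µL of ice-cold acetone, spinning at 16,000 × g for 5 minutes at 4 °C each time.
5. Air-dry for 20 minutes at room temperature, dissolve in 100 µL of LC-MS water, and dry in a vacuum concentrator.
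6. Only when the acetone is gone, redissolve in 50 mM ammonium acetate, pH 9, at a volume suited to your protein amount.

Budget for losing up to about half the protein over elution and cleanup together. Avoid substituting methanol/chloroform/water or gel filtration, since both can lose some histones badly.

The evidence is limited, so take a five-histone standard through first. Run input, eluate and redissolved pellet on a gel to see where each band is lost. Compare spectra with the untreated standard to confirm that H1 survives and no new +98 Da series appears. Watch H4, because TCA favors the larger H1, and correct for recovery before reporting ratios between families.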